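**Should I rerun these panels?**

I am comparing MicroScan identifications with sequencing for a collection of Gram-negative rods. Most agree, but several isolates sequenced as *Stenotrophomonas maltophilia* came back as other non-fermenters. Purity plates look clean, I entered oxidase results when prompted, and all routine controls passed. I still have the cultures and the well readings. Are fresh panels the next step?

**Best answer:** Your mismatches cluster in *S. maltophilia*, which can read oxidase positive with one product and negative with another. That entry alone can change MicroScan's answer, and routine controls won't expose it.

Before repeating panels, verify another manufacturer's product on the standard controls and ideally ten or more independent, confirmed *S. maltophilia*. Retest your mismatches with it. Where it reads negative, recalculate the biotype with unchanged wells. Recovering the species at 85% probability or higher implicates the oxidase step. Keep positives that both products confirm. Evidence is limited, so record how often yours disagree.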